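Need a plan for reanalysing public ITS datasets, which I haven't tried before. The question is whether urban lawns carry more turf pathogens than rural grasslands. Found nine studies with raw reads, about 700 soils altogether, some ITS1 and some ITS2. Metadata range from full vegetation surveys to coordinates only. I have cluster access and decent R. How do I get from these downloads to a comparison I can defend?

Reprocess each study separately, combine them at genus level, and base your claim on studies that sampled both lawns and grasslands. Check that overlap first, because if each study covers only one habitat, no model can separate land use from laboratory method.

Before running anything, write down your habitat definitions and a list of turf pathogens, such as Clarireedia, Microdochium, Gaeumannomyces and Rhizoctonia. Classify coordinate-only sites using imagery from the sampling year, dropping ambiguous ones, and add climate and SoilGrids pH.

Remove primers with cutadapt, run DADA2 per sequencing run without fixed-length truncation, and assign taxonomy against one UNITE release. ITS1 and ITS2 variants cannot be merged directly, hence the genus table. Check synonyms, since Clarireedia may appear as Sclerotinia homoeocarpa, and use species assignments where reliable, because these genera include harmless members.

Model pathogen reads out of total fungal reads with a beta-binomial in glmmTMB, including habitat, study, a few covariates and a random site effect. Plot each study's effect, then repeat the analysis leaving out each study, splitting by ITS region, and using only well-documented sites.

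If overlap is lacking, present the comparison as exploratory, or seek additional paired studies. Either way, you are measuring relative abundance, and fungal primers largely miss Pythium.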